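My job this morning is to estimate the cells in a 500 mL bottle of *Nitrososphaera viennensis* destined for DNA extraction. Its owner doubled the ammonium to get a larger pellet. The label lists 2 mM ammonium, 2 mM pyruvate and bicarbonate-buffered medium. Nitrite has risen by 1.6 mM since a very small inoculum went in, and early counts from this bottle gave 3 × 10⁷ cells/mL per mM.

Extra ammonium makes me check the pyruvate, which is spent scavenging peroxide. If it is supplied at less than half the molar ammonium, cells may stop multiplying while still making nitrite, inflating the estimate. This bottle received equal amounts, twice what that guideline asks, so the ordinary conversion applies.

I multiply 1.6 by 3 × 10⁷ to get 4.8 × 10⁷ cells/mL. Across 500 mL, that is 2.4 × 10¹⁰ cells before recovery losses. I will report that figure and start the harvest.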